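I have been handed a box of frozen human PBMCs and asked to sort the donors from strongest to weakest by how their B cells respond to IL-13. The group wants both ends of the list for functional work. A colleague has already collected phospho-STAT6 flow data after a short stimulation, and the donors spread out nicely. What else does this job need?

I need a later readout. Donors carry differing amounts of a truncated IL-13Rα1 that still triggers STAT6 phosphorylation but suppresses subsequent gene induction, so my brightest donor could be a poor responder. Repeating the phospho-stain won't reveal that.

I'll culture purified B cells with and without IL-13 for about 24 hours, then rank on the percentage of live B cells expressing CD23, treated minus untreated. Both wells get harvested together, since CD23 falls in culture. I'll keep pSTAT6 as supporting information. The donor evidence is thin, so I'll retest my extremes from second vials.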